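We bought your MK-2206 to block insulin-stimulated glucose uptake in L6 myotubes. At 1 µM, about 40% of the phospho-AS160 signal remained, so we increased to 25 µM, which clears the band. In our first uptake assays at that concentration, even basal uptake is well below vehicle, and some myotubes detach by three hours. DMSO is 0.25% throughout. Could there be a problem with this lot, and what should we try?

The likeliest problem is the 25 µM dose rather than the lot. MK-2206 usually inhibits Akt well at around 1 µM, and detachment with reduced basal uptake suggests toxicity or off-target effects on glucose transport. In adipocytes, insulin-stimulated GLUT4 translocation can be fully blocked while substantial phospho-AS160 remains, so dosing to clear the band can overshoot. That may not hold in every system, so check it against uptake in your myotubes. Other kinases, including AMPK and RSK, also phosphorylate AS160.

I'd run the next experiment this way:

- Test 0, 0.1, 0.3, 1, 3 and 5 µM in matched DMSO, pretreating starved myotubes for 30 to 60 minutes before 20 minutes with or without 100 nM insulin.
- Blot for phospho-Akt Ser473, phospho-PRAS40 Thr246 and their totals. For AS160, use a Thr642-specific antibody.
- Measure uptake in parallel, with a cytochalasin B blank, protein per well and LDH release to reveal cell loss.

Choose the lowest dose that removes the insulin-stimulated increase while sparing basal uptake and attachment, even if phospho-AS160 remains. You may find 1 µM already does this. To confirm that the block is through Akt, express MK-2206-resistant Akt2-W80A and check that it restores the response at that dose.

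If phospho-Akt is largely gone at 1 µM, the lot is working. If it stays strong, make fresh DMSO stock, checking that it dissolves fully and that you used the molecular weight for the supplied salt. Should that fail too, send us the lot number and blots. If Akt is inhibited but insulin still stimulates uptake, compare with an ATP-competitive inhibitor such as ipatasertib.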